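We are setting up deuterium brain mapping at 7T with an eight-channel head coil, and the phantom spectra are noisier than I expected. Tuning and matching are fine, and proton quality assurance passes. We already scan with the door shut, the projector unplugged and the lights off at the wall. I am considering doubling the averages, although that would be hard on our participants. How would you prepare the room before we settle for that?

Start by cutting power to the lighting at the distribution board. You have unplugged the projector, but the lighting electronics may still be running despite the wall switch. They can interfere near 46 MHz while proton scans stay clean, and flicking the lights on and off will not expose noise that persists through both.

1. Ask your electrician which breaker feeds the lights, checking the technical room too. Establish that you may switch it and that the oxygen monitor, ventilation, intercom and emergency lighting will still work.
2. Keep the phantom loaded, the door shut and receiver settings unchanged. Collect noise without excitation under lights-on, switch-off and breaker-off conditions, then repeat the cycle.
3. Compare each channel's spectrum and standard deviation, and the array covariance, against breaker-off. Averaging scales with the square of the noise ratio, so a ratio of about 1.4 would double the time needed.
4. If isolation helps, use it for prescans, phantoms and participants. Warn people beforehand, maintain monitoring and restore the lights before bringing them out.

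No typical gain is established. If excess noise remains, inspect the door seal and other powered devices.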